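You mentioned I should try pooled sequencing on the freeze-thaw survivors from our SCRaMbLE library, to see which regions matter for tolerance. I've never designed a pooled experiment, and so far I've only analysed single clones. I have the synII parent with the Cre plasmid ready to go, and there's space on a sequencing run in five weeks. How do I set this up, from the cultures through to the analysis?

Compare selected and unselected pools from three independent inductions. In week one, find freeze-thaw conditions leaving about 1% of the parent alive. Cells that escape recombination may dominate and dilute your signal, so if markers and time allow, add the ReSCuES reporter, which Cre flips from Ura+ to Leu+.

In week two, induce with 1 µM estradiol for about four hours, wash and recover overnight without plasmid selection, omitting leucine if using the reporter. Split each library, giving half two or three rounds of freeze-thaw and regrowth, and half matched growth alone. Keep at least 100,000 survivors per round, and match growth phase, which strongly affects tolerance. Check random survivors by PCR across loxPsym sites for a minimum rearranged fraction, and favour sequencing positive clones if it is low. In week four, extract DNA from all six pools and the parent, aiming for 100 to 200-fold coverage.

Compare normalised depth per loxPsym segment, looking for shifts shared across replicates. Depth misses inversions and rare variants, so also examine junction reads and save single survivors for retesting and sequencing.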